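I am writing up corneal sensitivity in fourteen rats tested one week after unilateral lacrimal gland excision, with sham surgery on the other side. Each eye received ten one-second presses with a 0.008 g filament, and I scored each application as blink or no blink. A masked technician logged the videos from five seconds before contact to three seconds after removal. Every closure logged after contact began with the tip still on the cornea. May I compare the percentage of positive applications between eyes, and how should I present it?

These percentages arise from pressing a filament against the cornea, holding it, lifting it, and reducing whatever the lids did to a yes or no. They become misleading when some positives come from blinks that start only after lifting. Early after gland excision, such blinks can be frequent enough to make an eye with a weakened pressure response appear unusually sensitive.

Your log extends well past removal, and every closure after contact began while the tip was on the eye. All your positives are therefore pressure responses, and your planned comparison is sound.

1. Keep the existing calls. Exclude technical failures, such as touching a lid or missing the central cornea, by the same rule on both sides. A blink that pushed the filament off still counts.
2. Calculate 100 × positive applications / valid applications for each eye.
3. Look at the sham average. A value near half leaves room to detect either an increase or a decrease.
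4. Use a one-second stretch before each touch to estimate how often a blink would occur by chance. Show this for both sides, because tear loss increases spontaneous blinking.
5. Subtract the sham percentage from the operated percentage within each rat. Use a paired t test if those differences are reasonably close to normal, or a paired permutation test otherwise. Your sample size is fourteen, since presses on one animal are not independent.
6. Plot each rat's two values joined by a line, and give the average difference with a 95% confidence interval.

In the methods, state the force, the hold time, the masking, and that all counted blinks began during contact. You can read a difference beyond background blinking in the ordinary way, as greater or lesser mechanical responsiveness to this force at one week. The videos need no further scoring.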